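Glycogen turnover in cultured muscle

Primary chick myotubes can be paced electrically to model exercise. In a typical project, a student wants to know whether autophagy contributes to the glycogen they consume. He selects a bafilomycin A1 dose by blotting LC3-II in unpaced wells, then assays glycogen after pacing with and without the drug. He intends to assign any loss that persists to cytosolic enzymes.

That assignment requires inhibition to persist during pacing, which unpaced wells cannot establish. Electrical stimulation can nearly cancel bafilomycin's effect on LC3-II, although the evidence is sparse and comes from neural cells. To check muscle, compare paced, drug-treated wells with unpaced wells given drug or vehicle. Maintain the drug throughout and extract at the final pulse, before LC3-II can recover. After correcting for loading, look for a drug-induced increase that withstands pacing. If much of it vanishes, the continuing glycogen loss cannot be declared independent of autophagy.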